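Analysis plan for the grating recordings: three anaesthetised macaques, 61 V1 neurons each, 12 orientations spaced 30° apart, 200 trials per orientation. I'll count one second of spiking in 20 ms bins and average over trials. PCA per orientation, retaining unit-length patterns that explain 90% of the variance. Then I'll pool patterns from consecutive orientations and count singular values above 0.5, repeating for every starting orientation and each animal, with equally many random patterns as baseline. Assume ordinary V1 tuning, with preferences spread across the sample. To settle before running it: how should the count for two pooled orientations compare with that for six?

Your 30° steps cover a full circle of drift directions, so six consecutive conditions span all the distinct orientations, while two sample only neighbours. With ordinary tuning half-widths of roughly 20–30°, neighbouring gratings drive overlapping groups of cells, whereas gratings 60–90° apart recruit substantially different groups. Going to six should therefore add new patterns.

The 90% cutoff is arbitrary, and it affects how many noisy patterns you keep. A neuron firing at 10 spikes/s gives 0.2 spikes per bin, with a standard error of roughly 0.03 over 200 trials, or 1.6 spikes/s. Well-driven cells modulate by perhaps 5–20 spikes/s, so the leading components should be real, although the last ones may be noise. To remove the trend, though, the cutoff would have to leave only patterns common to all orientations, which is implausible with tuned cells. Also, adding columns cannot reduce any ordered singular value, so the count cannot fall as you extend a pool, whatever the cutoff.

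The other concern is running out of room, since 61 neurons allow at most 61 dimensions. With roughly 5–15 patterns per orientation, two orientations supply 10–30, well below that ceiling. Six supply 30–90, so growth may slow at the upper end. Erasing the difference would require two orientations to fill almost the whole space, needing over 30 patterns each from just 50 time bins. That would suggest averages dominated by noise, which is unlikely for responsive cells with 200 trials.

You should expect a clearly higher count for six orientations than for two in each animal, plausibly about twice as high as a rough estimate. It will probably be less than three times as high and below the matched random baseline, because orientations share some patterns. The absolute counts will depend on your thresholds, but the direction of this comparison should hold.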